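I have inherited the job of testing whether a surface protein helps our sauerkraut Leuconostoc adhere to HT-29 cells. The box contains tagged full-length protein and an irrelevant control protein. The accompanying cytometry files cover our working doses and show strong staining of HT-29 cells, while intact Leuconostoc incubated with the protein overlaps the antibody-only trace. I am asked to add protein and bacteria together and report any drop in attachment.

Attachment falls in these assays when soluble protein occupies sites the bacteria would use. It can rise instead when that protein also catches bacteria and anchors them to the monolayer, which would call for a truncated competitor. Our protein gives only background on intact Leuconostoc, however, so it has no way to anchor them. I will use it at full length, starting at 0.1–10 µg/ml for an hour. I will divide bacteria per cell by the irrelevant-protein value to get R, then report 100 × (1 − R) as percent inhibition.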